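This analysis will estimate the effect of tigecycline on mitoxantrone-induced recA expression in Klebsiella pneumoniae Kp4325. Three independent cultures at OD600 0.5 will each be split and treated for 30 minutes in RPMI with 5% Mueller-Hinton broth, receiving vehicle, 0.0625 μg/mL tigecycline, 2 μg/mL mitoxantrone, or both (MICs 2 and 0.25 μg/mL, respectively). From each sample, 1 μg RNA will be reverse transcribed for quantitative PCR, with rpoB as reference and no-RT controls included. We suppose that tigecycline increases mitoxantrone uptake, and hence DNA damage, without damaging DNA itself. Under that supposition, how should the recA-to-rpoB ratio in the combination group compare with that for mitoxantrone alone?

I start with the link between damage and transcript. More mitoxantrone inside the cell should produce more single-stranded DNA, more LexA cleavage and more recA transcription. Could tigecycline interrupt this by blocking translation? As listed, its dose is only one thirty-second of its MIC, so protein synthesis should largely continue, and LexA cleavage uses RecA that is already present. Translation inhibitors can also shift rpoB expression, but I'd expect little at this dose, and the tigecycline-only arm will show any sizeable effect.

Next I wonder whether the combination kills the cells before sampling. Mitoxantrone is at eight times its stated MIC, so some loss of colony-forming ability is plausible. However, bacteria with lethal DNA damage generally keep transcribing for a while, and bacterial messages turn over within minutes. Cells that have shut down therefore contribute little recA or rpoB. To reverse the comparison, the combination would have to silence most responding cells within 30 minutes, which seems unlikely with so little tigecycline.

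That mitoxantrone dose also makes me consider a ceiling. If it already derepressed recA fully throughout the exposure, extra damage would add no signal. But MICs describe overnight growth from a small inoculum, whereas this is a brief treatment of a culture hundreds of times denser, with a drug that binds cells and has to cross their envelope. Faster uptake should still bring earlier and stronger induction, so I think compression of the difference is likelier than its disappearance.

I expect the recA-to-rpoB ratio to be higher with the combination than with mitoxantrone alone, while tigecycline alone stays near vehicle. The supposition doesn't fix the size of the increase, and it may be smaller than the increase in uptake. If both mitoxantrone groups came out equally and strongly induced, I'd try a lower dose before rejecting the mechanism.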